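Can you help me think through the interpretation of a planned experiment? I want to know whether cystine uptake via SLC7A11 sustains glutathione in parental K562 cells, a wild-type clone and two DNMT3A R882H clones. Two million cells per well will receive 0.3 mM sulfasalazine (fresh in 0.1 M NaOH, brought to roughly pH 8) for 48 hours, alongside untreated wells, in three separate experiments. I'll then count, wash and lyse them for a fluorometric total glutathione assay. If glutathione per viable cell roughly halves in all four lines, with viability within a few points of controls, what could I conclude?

Let's follow a K562 cell from the moment of dosing. It meets a small volume of stock already near pH 8, diluted into buffered medium, so it barely notices the solvent. Within minutes, sulfasalazine slows cystine entry through SLC7A11. The cell keeps consuming and exporting glutathione, and dilutes it by dividing, but now has less cysteine to replace it. Over hours, the pool falls.

Could something else be draining it? We would need general toxicity or another drug target to remove half the pool. Dying cells leak glutathione, but ours remain as viable as controls, and we normalise to viable cells. Sulfasalazine also inhibits NF-κB, generally most strongly at higher concentrations, while 0.3 mM is well suited to inhibiting cystine transport. Other targets may contribute, but they are much less likely to explain the halving.

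By the second day, our cell may be crowded, since two million could become roughly eight million. We need enough medium to keep it below about a million cells per millilitre. Crowding would probably affect the faster-growing controls most, narrowing the gap rather than creating it.

Then we count and wash. Our cell loses both drug and external cystine, but glutathione turns over in hours, so a few minutes in cold buffer neither refills nor empties it. Any oxidation is covered by measuring total glutathione, and washing removes the yellow drug that might otherwise dim the fluorescence.

We could reasonably conclude that sulfasalazine-sensitive cystine uptake, most likely through SLC7A11, sustains a substantial part of the glutathione pool in all four lines. We would have no evidence that R882H increases that dependence at this dose and time. Rescue with 2-mercaptoethanol, which bypasses the transporter, would strengthen the attribution, but the straightforward reading stands.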